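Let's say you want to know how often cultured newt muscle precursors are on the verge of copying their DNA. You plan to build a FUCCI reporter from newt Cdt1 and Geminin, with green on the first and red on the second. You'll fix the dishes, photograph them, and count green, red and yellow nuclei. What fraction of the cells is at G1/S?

You'll want to count the yellow ones. But some reporters, including an axolotl version in culture, turn yellow again from G2/M through mitosis, which inflates that count. Findings vary among labs, so check your newt cells with DAPI. Are early mitoses yellow? Do some yellow nuclei have doubled DNA? If so, first try an EdU pulse spanning your cells' G2 plus M, long enough to label mitoses. Labeled yellow nuclei are probably G2/M. Your G1/S fraction is then the unlabeled yellow nuclei divided by all the nuclei you scored.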